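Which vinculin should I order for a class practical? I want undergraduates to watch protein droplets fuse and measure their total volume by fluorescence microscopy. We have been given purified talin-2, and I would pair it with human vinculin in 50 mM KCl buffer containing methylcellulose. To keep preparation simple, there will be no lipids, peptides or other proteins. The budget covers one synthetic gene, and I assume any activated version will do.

Most people would pick N773A/E775A, but that "activated" mutant keeps one of vinculin's two head–tail contacts and would leave your students with essentially nothing to see. Activity in a binding assay does not guarantee condensation with autoinhibited talin. Order full-length vinculin encoding N773A, E775A, K944Q, R945Q and K1061Q, which loosens both contacts. Don't economise by buying only the talin-binding D1 domain, as it makes no droplets. Keep your low salt and crowder, since other conditions may behave differently, and rehearse the practical before term starts.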